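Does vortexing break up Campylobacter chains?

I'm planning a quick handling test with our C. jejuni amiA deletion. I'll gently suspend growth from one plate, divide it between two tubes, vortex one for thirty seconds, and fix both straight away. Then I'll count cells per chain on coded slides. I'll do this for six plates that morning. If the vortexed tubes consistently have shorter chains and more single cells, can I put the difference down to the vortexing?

Most people would run a paired comparison and attribute the difference to the treatment, and that is correct here.

There is another way for this mutant's chains to get shorter, which you may have heard about. Over roughly five passages on agar, it loses its longest chains and grows better, with no suppressor turning up in the genome. The basis is how plates and micrographs look, as opposed to formal counts. It matters when the samples being compared have different restreaking histories, or when someone uses an old working culture to say how severe the deletion originally is.

Your two tubes come from the same suspension and are fixed straight away. They share their whole passage history, and neither gets a chance to grow afterwards. Whatever restreaking has done to those cells, and by whatever mechanism, it has done equally to both halves. Vortexing is what differs.

Calculate mean cells per chain for each tube, subtract within each pair, and report the average of the six differences, with its confidence interval, as the effect of vortexing on your suspensions.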